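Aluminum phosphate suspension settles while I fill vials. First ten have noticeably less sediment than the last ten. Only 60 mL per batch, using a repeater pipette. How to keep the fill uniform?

Keep the bulk stirring throughout the fill, and draw only a few doses into the repeater at a time. Light early vials and heavy late ones suggest that you are drawing from a depleted upper layer and reaching the settled material last. Settling in the tip can add to this, although in an upright tip it tends to make the first doses of each load heavier.

For 60 mL, I'd set it up like this:

- Use a sterile, flat-bottomed 100 mL bottle with a stir bar of about 25 mm. Invert it until no sediment remains, then stir for 5 to 10 minutes before starting.
- Start around 200 to 300 rpm, aiming for a shallow dimple without foam, and slow down as the level falls. Avoid prolonged hard stirring, which can change particle size.
- Draw from mid-depth and take only what you can dispense in about 20 to 30 seconds, perhaps five doses.
- Return the first and last shots of each load to the bulk. After any pause, empty the tip and reload.
- Allow 5 to 10 mL of overage, since the last portion is hard to keep mixed.

If stirring is impractical, cap and invert the bottle about ten times before every load. For much larger batches, a peristaltic pump with a recirculating loop is worth setting up.

Check the method with an adjuvant-only run, numbering the vials and taking three each from the start, middle and end. Weigh the fills to exclude volume drift, then resuspend, dilute equally and read turbidity at 600 nm within the linear range. Mix each immediately before reading. Agreement within about 5% with no trend is a reasonable target, and an aluminum assay can confirm it. If a pattern repeats with each tip load, shorten the loads or pipette single doses.

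Don't use the uneven batch for dose-sensitive work, because any adsorbed antigen will have followed the sediment.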